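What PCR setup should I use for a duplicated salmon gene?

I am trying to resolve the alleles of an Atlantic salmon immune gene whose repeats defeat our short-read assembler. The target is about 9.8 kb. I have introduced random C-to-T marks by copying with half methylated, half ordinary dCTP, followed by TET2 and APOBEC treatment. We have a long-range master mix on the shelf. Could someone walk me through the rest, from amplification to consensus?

The key is to use 5-methyl-dCTP in this amplification too. A standard master mix supplies only ordinary dNTPs, and enzymatically converted templates near 10 kb can give an empty lane under those conditions. Adding the methylated nucleotide can make the same material amplify well. It base-pairs like C, so your marks are safe. Nobody knows for certain why it helps, and you should not assume that lowering the extension temperature does the same job.

1. Get a long-range enzyme that tolerates uracil and incorporates 5-methyl-dCTP, ideally with the nucleotides sold separately. Your primers need sites that are either protected or predictably converted.

2. Make up 50 µl containing 100 µM 5-methyl-dCTP, 100 µM dCTP, and dATP, dGTP and dTTP at 200 µM apiece. Include converted DNA, polymerase, 1× buffer, primers at 0.3 µM each and roughly 2 mM total magnesium.

3. Make a twin with only standard nucleotides. The benefit is known just qualitatively, from one human target, so this tells you whether it carries over to your fish and enzyme.

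4. Heat to 94 °C for two minutes. Each cycle is then 94 °C for 15 seconds, your annealing temperature for 30 seconds, and 65–68 °C for 10–15 minutes. Adjust for your enzyme, and strengthen denaturation if the methylated DNA needs it.

5. Pull gel samples from both tubes across cycles 15–30, and settle on the lowest number that supplies enough 9.8 kb product. For faint bands, titrate the methylated share before touching extension temperature.

6. Sequence each template at least 100 times over, and sequence unconverted salmon DNA to recover the true bases.

7. Verify that about 40–60% of cytosines changed, and count unique patterns to estimate template numbers. Remove chimeras, which jump between haplotypes. Combine at least ten templates per allele, since each will contain around seven substitution errors.

Your amplicon will carry artificial methylation, which could interfere if you later clone it, digest it or read it directly on a long-read instrument.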